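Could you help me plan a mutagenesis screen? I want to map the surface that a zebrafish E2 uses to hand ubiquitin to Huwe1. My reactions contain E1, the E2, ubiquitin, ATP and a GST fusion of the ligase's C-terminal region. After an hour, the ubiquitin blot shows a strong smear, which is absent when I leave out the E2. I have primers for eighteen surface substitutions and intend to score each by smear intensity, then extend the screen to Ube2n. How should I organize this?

A smear can depend on an E2 protein that never carries ubiquitin. Truncated human GST-HUWE1 can make polyubiquitin with an unchargeable E2 variant while the no-E2 lane stays blank. Omission takes away both the protein and its chemistry, so your screen could end up mapping something other than transfer. The evidence is thin and may not extend to your construct, so validate the readout first.

1. Test charging without ligase or partner proteins. Mix 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in buffer with magnesium for up to ten minutes at room temperature. Look on a nonreducing gel for a band about 8.5 kDa above the E2 that reduction removes.

2. Make catalytic cysteine to alanine your first mutant, avoiding serine because it can accept ubiquitin. Purify it like the wild type, and confirm that it folds but does not charge.

3. Compare the two at equal concentrations with Huwe1, beside reactions missing E1, E2, ligase or ATP. Blot reduced samples for ubiquitin. This comparison decides whether the screen is worth running.

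4. If you have a compatible RING ligase, try both forms with it, since it relies on the E2's own chemistry.

5. Start the screen if the wild type charges and the smear needs its cysteine, and check each surface mutant for charging too. If the dead protein also smears, the wild type may be active, but this readout cannot score transfer. Try shorter incubations, less protein or full-length ligase, or score discharge of purified, charged E2 onto the ligase without E1.

When you reach Ube2n, charge it without its variant partner, but run ligase reactions both with and without that partner, whose reported effects differ. Look for monoubiquitination and free chains, including di-ubiquitin near 17 kDa, before scoring anything as inactive.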